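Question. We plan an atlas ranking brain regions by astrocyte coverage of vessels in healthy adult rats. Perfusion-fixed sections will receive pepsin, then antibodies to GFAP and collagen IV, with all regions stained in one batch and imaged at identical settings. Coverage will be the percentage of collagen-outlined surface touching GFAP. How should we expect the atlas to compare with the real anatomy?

Model answer. Batch variation is no concern, since all regions are processed together.

However, structures are being detected through the very covering that is to be measured. A dense covering can exclude a reagent and make what lies inside seem scarce. Coarse cellulose powders, for example, can yield too little glucose on analysis, probably because acid soaks slowly into their packed interiors.

Here the antibody must reach collagen beneath astrocyte processes. Obstruction is an untested explanation, but the most GFAP-rich rat vessels often do show little or no collagen IV, even in healthy animals after pepsin. The mask will tend to drop these, understating coverage by an unknown amount. Regions may lose unequally and be misranked.

The atlas should therefore use an independent vessel label, confirmed to continue through GFAP-dense stretches and to preserve GFAP staining. Limited mouse evidence suggests that tomato lectin labels incompletely and fluorescent gelatin can reduce GFAP-positive area. Pilot a cold-perfused fluorescent dextran–acrylamide cast and, if it passes both checks, build the vessel surface from it.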